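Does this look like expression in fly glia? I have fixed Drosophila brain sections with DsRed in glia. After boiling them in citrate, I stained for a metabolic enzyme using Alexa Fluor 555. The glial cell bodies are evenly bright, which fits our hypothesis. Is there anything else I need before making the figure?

Yes, you need to exclude DsRed, which overlaps your dye and could explain the whole glial signal. It can survive boiling citrate and even borohydride bleaching in fish retina, though experience differs among labs and flies may behave differently. Image an unstained section before and after your boil at the figure's exposure, and compare it with treated non-transgenic brain. Unless DsRed drops to that baseline, switch to a 647 secondary or use reporter-free siblings. Claim glial expression only if the staining remains there and is absent from a no-primary control of the same genotype.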